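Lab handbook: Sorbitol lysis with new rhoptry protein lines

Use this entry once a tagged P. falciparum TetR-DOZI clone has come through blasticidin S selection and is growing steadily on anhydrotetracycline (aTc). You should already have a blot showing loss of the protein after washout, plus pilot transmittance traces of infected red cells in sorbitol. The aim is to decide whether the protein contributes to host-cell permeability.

Most people start by overlaying the traces with and without aTc. That hides any defect the cultures share, and even a thriving clone can be impaired while on aTc.

1. Grow the clone without blasticidin S for about four weeks, keeping aTc, because selection can suppress permeability.
2. Assay the unmodified parent and the clone at matched stages, each with and without aTc. This step matters most, because only the parent defines normal.
3. Convert each lysis half-time to its reciprocal, so that larger values mean greater permeability.
4. Divide clone by parent, both on aTc, to get B. This exposes losses from tagging or incomplete rescue.
5. Divide the clone's value off aTc by its value on aTc to get W, which captures only the added effect of withdrawal.
6. Report B, W and B × W with confidence intervals. The product is the fraction of normal permeability left, provided the parent is unaffected by aTc.
7. Record a low B with W near one as "impaired line, no detectable further effect". Plan a knockout, because this pattern cannot show that normal protein levels are unnecessary.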